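To test whether Notch signalling carries a message from the Piezo1 channel to a cell's genes, researchers block Notch with DAPT. Unfortunately, DAPT can also weaken the initial calcium signal, for reasons still unknown. Corroboration must come from an intervention that leaves calcium alone.

Yeast geneticists use guanidine to switch off the chaperone Hsp104. On a cool bench, the standard dose can also suppress growth, possibly through sterol synthesis, so conclusions need checking by gene deletion. Each chemical has a second effect on the readout, and each remedy approaches the target another way.

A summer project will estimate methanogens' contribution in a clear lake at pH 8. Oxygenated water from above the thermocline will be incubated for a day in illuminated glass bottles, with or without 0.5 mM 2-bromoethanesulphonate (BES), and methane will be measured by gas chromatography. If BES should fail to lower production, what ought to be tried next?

Calling that a failure assumes that the blocker can move the result by only one route. With two routes, even complete inhibition may be invisible.

Methanogens occupy the position of Notch or Hsp104, but the side effect here adds to the signal. BES can itself drive up methane production in oxygenated, illuminated lake water, occasionally many-fold and without detectable methanogen activity. A flat result could thus be inhibition plus stimulation. Declaring methanogens unimportant would be premature, and a higher dose would remain ambiguous.

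Turn to evidence that needs no inhibitor. With no single strain to modify, this means measuring methanogen mcrA and 16S rRNA genes and transcripts, so preserve filters from untreated bottles at the start and end. Add dark incubations to explore the role of light, and sterile-filtered water with and without BES to check for abiotic production. If adequately sensitive assays find no methanogen markers, argue for a small contribution. If they find expression, keep methanogens under consideration despite the unchanged rate.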